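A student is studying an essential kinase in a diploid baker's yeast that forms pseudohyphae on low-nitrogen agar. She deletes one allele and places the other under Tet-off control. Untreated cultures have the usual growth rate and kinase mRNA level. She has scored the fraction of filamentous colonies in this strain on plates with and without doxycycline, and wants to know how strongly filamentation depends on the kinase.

She should score filamentation again beside the wild-type parent and an add-back carrying the gene with its own promoter and terminator, all with and without a dose that largely spares growth.

Question 1. Why are her present plates insufficient?

Answer. They treat the undrugged strain as normal. With one allele gone and native regulation lost, it may already filament poorly, whatever its growth and mRNA suggest. Her plates would miss that part of the defect.

Question 2. What should she calculate?

Answer. With W for wild type, U for untreated and R for repressed cells, she needs U/W first, then R/U and their product, R/W. She should correct R for any drug effect on the parent. R/U suffices only if the confidence interval for U/W rules out a meaningful difference from 1.

Question 3. Suppose doxycycline changes little, but U is far below W. What follows?

Answer. If the add-back restores filamentation, the kinase matters, and she should confirm this in another transformant. Otherwise she should suspect a second mutation, a construct effect or a defective add-back.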